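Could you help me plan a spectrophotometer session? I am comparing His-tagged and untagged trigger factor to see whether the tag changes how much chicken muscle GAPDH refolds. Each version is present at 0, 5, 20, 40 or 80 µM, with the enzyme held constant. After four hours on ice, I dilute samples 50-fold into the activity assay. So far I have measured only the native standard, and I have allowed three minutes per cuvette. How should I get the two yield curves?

The signal you will record comes from active tetramers, and some of those will form only after the sample enters the cuvette. GAPDH subunits can get close to their native fold while on trigger factor. Your top sample still contains 1.6 µM chaperone after dilution, enough to occupy over four fifths of the monomers if Kd is around 0.3 µM. Rebinding slows assembly, so the trace starts shallow and bends upward, sometimes beyond ten minutes. Three-minute runs would miss progressively more enzyme along your series, and a tighter-binding version could look like a poorer folding helper.

Above all, book more time. Try both 80 µM samples for 30–60 minutes, taking a point every 10–15 seconds. That range has not been validated, so let the point where the slopes stop increasing set your schedule.

Then measure both series, a blank and a fresh native standard. Hold the enzyme amount and dilution fixed, provide substrate for the entire run, and begin collecting as soon as you mix.

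Compute rolling slopes over enough points to quiet the noise, and fit the steepest lasting linear portion of each curve individually. Calculate yield (%) = 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope). This counts assembly-competent subunits along with existing tetramers. Also note when each fitted line intersects the starting absorbance, and compare those lags separately.

Extend any run that ends while still speeding up. Where dwindling substrate or accumulating product bends it over first, label the yield a lower bound.

Finally, confirm that lags increase with chaperone and decrease with more enzyme at the same chaperone ratio. Activation should take on the order of ten minutes, against over an hour for refolding from denaturant. If the two times are similar, your late slopes may include new folding. Report any remaining fall at 80 µM, since slow assembly may not account for everything.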